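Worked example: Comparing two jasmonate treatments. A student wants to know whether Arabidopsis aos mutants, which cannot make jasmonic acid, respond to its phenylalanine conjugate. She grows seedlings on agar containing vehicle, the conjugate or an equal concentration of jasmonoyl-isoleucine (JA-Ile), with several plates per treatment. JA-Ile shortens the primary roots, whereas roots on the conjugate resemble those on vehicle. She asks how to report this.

A conjugate's failure is uninterpretable when it is sprayed on flowers to restore fertility and JA-Ile, the active hormone, also fails, probably because neither reaches the enclosed anthers. Here the roots touch the medium, and JA-Ile supplied in the same way works. The ordinary analysis therefore applies.

Average root length within each plate, then calculate percent inhibition as 100 × (1 − treated mean / vehicle mean). Give confidence intervals using plates as replicates. Report that the conjugate, at this concentration, caused no evident root inhibition under conditions where JA-Ile did.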